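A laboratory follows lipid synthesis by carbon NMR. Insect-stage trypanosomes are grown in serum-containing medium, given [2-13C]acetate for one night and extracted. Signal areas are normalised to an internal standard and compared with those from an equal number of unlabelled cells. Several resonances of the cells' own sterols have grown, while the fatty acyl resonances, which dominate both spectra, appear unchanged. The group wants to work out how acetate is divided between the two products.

The acyl signals already dominate the unlabelled spectrum, so any new label must be seen on top of a large natural 13C signal.

Let a pool contain C moles of carbon with natural 13C fraction b. If T moles of that carbon come from the labelled tracer position, the pool contains b(C − T) + T moles of 13C. Its excess fraction is therefore:

E = (1 − b)T/C ≈ T/C.

Nothing makes T grow with C, because imported lipid adds to C alone. For two pools with equal T, a tenfold larger pool shows a tenth of the excess.

If the smallest excess distinguishable from control scatter is d, a flat signal establishes only that T is below about dC. For abundant fatty acids, that bound may exceed the entire incorporation into sterols.

Estimate T and C independently. When T/C approaches d, feed [1-14C]acetate, for which background is negligible. Transesterify the extracted lipids, separate methyl esters from sterols by thin-layer chromatography, and count them. Then calculate:

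Rate = band dpm / (medium dpm per nmol of total acetate × hours × cell number).

This gives retained acetate regardless of pool size.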